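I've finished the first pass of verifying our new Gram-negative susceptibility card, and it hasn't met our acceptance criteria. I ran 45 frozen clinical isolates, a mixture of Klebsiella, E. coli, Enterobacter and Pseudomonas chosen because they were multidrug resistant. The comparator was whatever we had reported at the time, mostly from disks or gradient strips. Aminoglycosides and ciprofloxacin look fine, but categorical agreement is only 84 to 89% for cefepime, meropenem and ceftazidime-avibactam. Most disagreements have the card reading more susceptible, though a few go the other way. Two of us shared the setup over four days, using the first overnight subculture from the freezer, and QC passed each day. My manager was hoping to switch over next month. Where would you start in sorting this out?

I'd start with the comparator, because you are comparing today's thawed isolates with historical results from different methods. The card may be fine. Resistance plasmids can be lost during storage and recovery, which would make it read more susceptible, and first subcultures can grow sluggishly.

Subculture the discrepant isolates twice, check purity and identity, then run the card and your current method from one suspension. Include some concordant isolates so you aren't only retesting failures. If both methods now read susceptible, the isolate has changed or the old result was wrong. Recheck any known resistance genes and replace isolates that have lost them.

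While those grow, reinterpret the original zones and MICs using the card's breakpoints, since revisions can create false disagreements. Then sort errors by species, operator and day. Clustering by operator or day suggests light inocula, which particularly affect beta-lactams and can pass QC, so check the densitometer and colony counts. Single-dilution differences around a breakpoint are expected in a resistant collection and could explain errors in both directions.

Send remaining discrepancies for reference broth microdilution, then recalculate categorical agreement, essential agreement where you have MICs, and major and very major errors. Where ceftazidime-avibactam still reads unexpectedly susceptible, also test for NDM, VIM and IMP, and check positives for enzyme activity by mCIM/eCIM. Some active producers test susceptible even by microdilution, possibly because the broth has too little zinc for them. Document this plan before retesting.

Next month is still realistic. If false susceptibility persists, switch over with the affected drug and species combinations suppressed, and keep your current method for those.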